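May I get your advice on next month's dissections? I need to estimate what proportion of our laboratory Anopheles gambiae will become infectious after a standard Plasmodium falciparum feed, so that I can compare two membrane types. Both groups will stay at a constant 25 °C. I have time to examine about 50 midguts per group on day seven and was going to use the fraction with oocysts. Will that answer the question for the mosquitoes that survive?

Counting oocyst-positive midguts is the usual first choice, and it is right for your experiment. Extra gland dissections become necessary above 28 °C, where a laboratory pairing of these species shows a steep loss between stages. Kept at 30 °C after feeding, only roughly one in seven surviving oocyst carriers acquires gland sporozoites.

Your cages stay at 25 °C, where almost all of them do. Dissect on day seven, calculate the positive fraction and its binomial confidence interval for each membrane, and use those figures as your infectious shares.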